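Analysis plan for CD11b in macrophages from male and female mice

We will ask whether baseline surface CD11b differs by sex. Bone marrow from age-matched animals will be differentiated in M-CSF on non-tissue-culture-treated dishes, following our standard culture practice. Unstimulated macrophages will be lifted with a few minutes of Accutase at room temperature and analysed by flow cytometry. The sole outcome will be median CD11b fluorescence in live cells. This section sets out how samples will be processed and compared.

We will retain the standard harvest and analyse the intensities without any adjustment for detachment.

Harvest-related changes in CD11b arise when GM-CSF macrophages on treated dishes receive a warmer, longer Accutase digestion. In that setting, the appropriate procedure is 10 minutes at room temperature with gentle scraping, checked against cold EDTA. M-CSF macrophages on treated dishes also need checking, since even a brief digestion may affect them. Our M-CSF cells will be grown on untreated dishes, where 3 minutes of room-temperature Accutase leaves CD11b undisturbed. The study therefore needs neither a longer digestion nor a separate EDTA arm.

Samples will be coded so that the operator does not know the sex of the donor, and every processing day will include both sexes. Each dish will be rinsed with PBS, covered with Accutase for 3 minutes at room temperature, and harvested by gentle pipetting into cold buffer. Cells will be washed and counted. Equal numbers will be Fc-blocked and stained with a viability dye and our established CD11b antibody from a single lot.

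All samples will be acquired at fixed instrument settings. We will exclude debris, doublets and dead cells using one gating template, then take the median CD11b fluorescence for each dish. Minimum viability and event counts will be set before decoding, and any exclusions will be listed.

The mouse will be the experimental unit. Dish medians will be log-transformed and averaged within each animal, then analysed in a linear model containing sex and processing day. We will report the female-to-male intensity ratio with its 95% confidence interval and plot the value for every animal.

Because culture plastic influences macrophage phenotype, the methods will state the dish type, and it will remain the same throughout. We will proceed with the 3-minute harvest and use the estimated ratio as the primary result.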